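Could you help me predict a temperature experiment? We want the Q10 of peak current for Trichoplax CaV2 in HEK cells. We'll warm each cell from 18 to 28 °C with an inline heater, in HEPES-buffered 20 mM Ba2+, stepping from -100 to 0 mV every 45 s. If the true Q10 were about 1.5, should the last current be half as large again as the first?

Your comparison has two differences built into it: the final reading is warmer, and it has many more readings behind it. When measurement itself erodes a signal, that erosion subtracts from any gain you are trying to detect.

Here warming would enlarge the current while repeated pulsing reduces it. I'd expect a ratio below 1.5, possibly below one, which could persuade you that the channel is indifferent to warmth or harmed by it.

Ba2+ currents through Trichoplax CaV2 fade over successive steps, even when rested for 60 s at -100 mV. The cause is unknown, but you can stop it by giving 50 ms at -200 mV immediately before every test step. I can't vouch for that across your temperature range, so first run prepulsed trains at a constant 18 °C and a constant 28 °C. If peaks and leak are stable at both, use the prepulse throughout the warming run.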